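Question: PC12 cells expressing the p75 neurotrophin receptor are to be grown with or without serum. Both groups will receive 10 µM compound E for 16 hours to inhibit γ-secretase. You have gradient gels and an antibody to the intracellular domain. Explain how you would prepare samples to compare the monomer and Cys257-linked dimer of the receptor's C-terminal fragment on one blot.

Model answer: Scarcity of the fragment is the obvious worry, but the inhibitor lets it accumulate. The harder problem is to take a sample apart while keeping one of its bonds. Harsh treatment destroys the linked species, whereas the gentlest may leave protein in masses that don't resolve, so either extreme can misrepresent the mixture.

Here the tempting choice is to omit reductant. However, this fragment can then give a heavy smear and little monomer, probably because it is trapped in aggregates. The dimer-to-monomer ratio could be inflated by an unknown amount, obscuring any effect of serum.

It happens that the transmembrane dimer tolerates enough β-mercaptoethanol to clear the smear. I would lyse cold with protease inhibitors and 10 mM iodoacetamide, then use SDS buffer containing 1% β-mercaptoethanol, about 140 mM, in place of the standard 5%. Equimolar DTT is no substitute, as much less can reduce the dimer. Since 1% is only a working value, I would check one lysate at 0%, 1% and 5%, in separated lanes, looking for recovered monomer alongside retained dimer. Both groups would then get identical buffer, heating and time before loading.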